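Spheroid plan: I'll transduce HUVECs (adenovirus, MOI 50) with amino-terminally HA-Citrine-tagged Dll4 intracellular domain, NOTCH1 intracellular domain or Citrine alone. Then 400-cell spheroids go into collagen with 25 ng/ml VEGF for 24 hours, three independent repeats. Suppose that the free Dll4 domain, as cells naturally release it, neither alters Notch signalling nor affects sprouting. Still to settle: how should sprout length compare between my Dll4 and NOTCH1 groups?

Your comparison depends on whether the tagged, overexpressed Dll4 fragment behaves like the naturally released one. Citrine is about 27 kDa, larger than the fragment itself, so it could obstruct binding. But if the native domain has no effect on sprouting, there is no effect for the tag to hide. To change the answer, the fusion would have to gain an activity, for example by accumulating and sequestering PDZ proteins through its free carboxyl terminus. Citrine alone would not control for that. However, the new activity would have to suppress sprouting about as strongly as constitutive Notch signalling to erase the difference, and nothing here suggests it would. The fragment also lacks the extracellular region needed to activate or cis-inhibit Notch in the usual way.

The other question is whether the burden of transduction cancels between groups. Matching the MOI roughly matches viral exposure, provided the stocks were titred alike, but it does not match protein levels. The NOTCH1 domain is larger and turns over rapidly, so it may well be dimmer. It is nevertheless a potent transcriptional activator, and an amino-terminal tag generally leaves it functional. Untransduced cells could take the tip positions and soften its effect, but adenovirus at MOI 50 should reach most HUVECs. Citrine fluorescence and HEY1 or HES1 induction would confirm delivery and activity.

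You should expect clearly longer cumulative sprout length per spheroid in the Dll4 group than in the NOTCH1 group. Dll4 spheroids should sprout in response to VEGF about as well as Citrine controls. Active NOTCH1 suppresses tip-cell behaviour and VEGF responsiveness, so those spheroids should produce fewer, shorter sprouts. The gap will reflect inhibition by NOTCH1, with the Dll4 fragment remaining at the control baseline.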